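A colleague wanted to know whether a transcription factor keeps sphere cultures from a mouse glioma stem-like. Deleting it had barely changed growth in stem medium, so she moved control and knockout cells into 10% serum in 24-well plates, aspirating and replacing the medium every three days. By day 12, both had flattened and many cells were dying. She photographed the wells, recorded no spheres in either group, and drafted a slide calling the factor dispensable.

Her conclusion is premature, because both genotypes can attach and die back even when the factor matters. The difference may appear only afterward, when rare resistant control cells regrow floating spheres and knockouts fail to. Small wells may hold too few such cells, and aspiration removes their floating progeny.

She should restart with cells that have never met serum, seeding one million per uncoated T25 in DMEM/F-12 with 10% FBS, without B27 or growth factors. The essential change is to keep going for at least four to five weeks. A reasonable routine is to replace half the medium twice weekly, return floating cells, and avoid passaging. She should then count floating spheres in ten random fields per flask, in three independent experiments. Spheres and attached cells need separate harvests, since attached controls can silence the factor and resemble knockouts.

Support for this approach is limited and comes mainly from H3K27M glioma lines, so she should pilot her mouse controls first. If they regrow no spheres within a few months, this readout cannot judge the factor.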